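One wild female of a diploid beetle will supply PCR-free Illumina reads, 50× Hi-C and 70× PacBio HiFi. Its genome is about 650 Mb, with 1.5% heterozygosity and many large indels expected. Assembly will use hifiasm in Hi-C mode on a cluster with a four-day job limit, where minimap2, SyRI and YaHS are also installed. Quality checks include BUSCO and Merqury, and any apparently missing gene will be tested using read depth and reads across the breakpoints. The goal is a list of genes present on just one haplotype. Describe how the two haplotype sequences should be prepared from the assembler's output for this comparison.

Hifiasm will produce two phased contig sets, and 70× HiFi at 1.5% heterozygosity should make them long and well separated. Roughly 35× per haplotype is ample, and a 650 Mb assembly should fit within four days. A female beetle will usually be XX, so X–Y differences are unlikely to swamp the list.

The customary next steps are purging, polishing and scaffolding. What were they designed for? Purging removes redundant alleles from an assembly meant to represent each locus once, using similarity and half depth as clues. Here the alleles are already separated, and a real extra gene copy on one haplotype could resemble that redundancy. Short-read polishing helped noisy long-read assemblies, but HiFi consensus needs little correction, and these Illumina reads mix both haplotypes.

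Hi-C scaffolding likewise works best when the reads and assembly share one structure. If the whole library is mapped to one haplotype, reads from the other will map too. A large insertion then has about half the usual coverage, while pairs from the chromosome lacking it join its flanks directly. YaHS could mistake that pattern for a misjoin and break or misplace the very sequence being sought.

Does the question need chromosomes at all? SyRI expects chromosome-scale sequences, but establishing a gene's absence only requires a contiguous alignment through its flanks and a search of the other haplotype. Contigs provide both, although candidates at contig ends may remain unresolved.

An assembly gap, or both alleles being assigned to one haplotype, could still imitate absence. The planned tests already address this, since a gene truly present once should show about half depth, with reads supporting both the insertion and the empty site. BUSCO and Merqury will expose broader imbalance. Phase switches between distant loci would change which haplotype carries a gene without changing its hemizygous status.

Convert the hap1 and hap2 primary contig GFA files to FASTA and use them as they are, without purging, polishing or scaffolding. Align them in both directions with minimap2 and pass the apparently missing genes to the planned read tests.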